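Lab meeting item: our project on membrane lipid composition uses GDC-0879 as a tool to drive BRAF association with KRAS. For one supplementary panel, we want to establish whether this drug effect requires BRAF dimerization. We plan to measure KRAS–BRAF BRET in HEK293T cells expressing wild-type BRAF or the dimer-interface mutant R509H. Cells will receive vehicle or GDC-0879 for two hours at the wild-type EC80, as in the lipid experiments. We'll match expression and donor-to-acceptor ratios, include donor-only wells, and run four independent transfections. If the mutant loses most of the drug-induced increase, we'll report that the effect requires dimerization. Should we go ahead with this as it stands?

BRET tells me how much BRAF sits close to KRAS. For the drug to raise that signal, it must first occupy BRAF, and the bound kinase must then associate more with KRAS. A weak R509H response could reflect failure at either step, and only the second supports the proposed claim.

Matched expression and donor-to-acceptor ratios deal with abundance artifacts, donor-only wells handle bleed-through, and four transfections should resolve a large loss. The vehicle wells will show whether the mutant starts with an unusual baseline. R509H lies far from the RAS-binding domain, so a direct defect in that contact is unlikely.

Occupancy is harder to dismiss. GDC-0879 favors the active-like, αC-in kinase conformation, which dimerization stabilizes, and R509 sits at the end of that helix. If drug binding promotes dimerization, dimerization must in turn favor drug binding. The mutant could therefore need more drug while remaining fully able to associate with KRAS once bound. Assuming a Hill slope of one, the wild-type EC80 is only four times the EC50. An illustrative tenfold potency loss would take the response from 80% to about 29% of an unchanged maximum. That removes nearly two-thirds of the increase and meets the reporting criterion without dimerization being required. I don't know the actual shift, but nothing in the design excludes one, and matching the lipid experiments' dose does not match occupancy.

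The single-dose design thus carries a real risk of mistaking reduced potency for a requirement, and I would replace it with full GDC-0879 titrations of both constructs. If R509H reaches a similar maximum at higher concentrations, I would report that the interface affects drug sensitivity. A clearly lower plateau would support dependence on dimerization. If the curve stays flat, I would confirm that the drug engages R509H in cells before writing “requires”.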